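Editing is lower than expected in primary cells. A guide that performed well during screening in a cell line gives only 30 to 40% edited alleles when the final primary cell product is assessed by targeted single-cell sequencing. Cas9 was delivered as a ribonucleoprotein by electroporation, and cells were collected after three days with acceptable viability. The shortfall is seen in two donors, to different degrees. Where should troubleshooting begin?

Start with delivery, since electroporation conditions that suit a cell line often get too little ribonucleoprotein (RNP) into primary cells, and acceptable viability can mean the pulse was too gentle.

First, run bulk amplicon sequencing on leftover product, ideally with the screening assay. If bulk editing is much higher, check indel calling and allele dropout in the single-cell data, and compare indel lengths between assays. Droplet assays can undercount deletions over roughly 40 bp in short amplicons even with both primer sites intact, possibly because the shortened products are poorly recovered. If only long deletions are depleted, use bulk for the overall rate and test whether a longer amplicon recovers them. If bulk agrees, work through these causes:

- Delivery or RNP dose may be inadequate. Compare three or four programs recommended for your cell type. For a 20 µL reaction, try 20, 40 and 80 pmol Cas9 with a 2 to 2.5-fold molar excess of guide. Complex for 10 to 15 minutes at room temperature, wash away serum, and pulse promptly after resuspension.
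- Cell state may be limiting, which could also explain the donor difference. T cells usually edit well 48 to 72 hours after activation, and CD34 cells after 24 to 48 hours in cytokines. Adherent cells should be early passage and subconfluent.
- The guide may be degrading. Use a fresh, synthetic single guide with chemically protected ends, which matters more in primary cells.
- The site may be less accessible or carry a donor variant. Check the protospacer and PAM in untreated cells from both donors, and change guides if there is a mismatch.

The most informative experiment is to run your guide beside one validated in your cell type, such as a B2M guide, in both donors. If both edit poorly, work on delivery, cell state and Cas9 quality. If only yours does, suspect the guide or locus. Sample on days three and seven, because a rise suggests you harvested early, while a fall suggests edited cells are being outgrown.

If optimization stalls, screen three or four new guides directly in primary cells. If you switched to high-fidelity Cas9 after screening, include the original enzyme too, as some guides lose considerable activity with those variants.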